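A neuroscientist naturally assumes that a rat which drops straight off a rotating rod cannot balance. After spinal injury, however, many rats simply don't try. The task demands willingness as well as ability, so scoring refusals as zero understates recovery.

A microbiologist likewise assumes that bacteria surviving ampicillin will form colonies. Yet many survivors from fast-growing cultures recover in their original liquid medium and fail on rich agar, possibly because their walls are damaged. Both tests overlook whatever fails a second, unstated requirement.

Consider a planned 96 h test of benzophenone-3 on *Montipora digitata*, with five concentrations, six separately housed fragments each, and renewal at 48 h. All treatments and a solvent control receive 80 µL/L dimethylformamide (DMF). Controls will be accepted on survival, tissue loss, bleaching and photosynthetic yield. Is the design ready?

These criteria also carry a second requirement: stress counts only if it damages tissue or symbiotic algae, so a stressed control could pass.

For unknown reasons, DMF can make this coral eject its mesenterial filaments (digestive threads) below the customary 100 µL/L limit, while all four measures stay unaffected at 1,500 µL/L. The dosing should therefore change. Stir excess compound in seawater, in glass, for at least 48 h, settle for an hour, and dilute the central 80%, measuring the resulting concentrations. If DMF is unavoidable, aim for 6 µL/L or less and score ejection in both seawater and solvent controls.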